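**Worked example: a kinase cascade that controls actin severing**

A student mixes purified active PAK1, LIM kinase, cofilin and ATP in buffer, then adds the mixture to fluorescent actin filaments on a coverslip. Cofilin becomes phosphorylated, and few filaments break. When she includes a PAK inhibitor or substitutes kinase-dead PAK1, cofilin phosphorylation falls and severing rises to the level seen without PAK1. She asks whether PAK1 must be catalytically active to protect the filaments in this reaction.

Agreement between an inhibitor and a kinase-dead mutant needs care in living cells. In fibroblasts, inactive PAK appears to accumulate as a scaffold and stimulate PI3K, so both tools can disturb actin through the same gain of function. That behaviour varies among laboratories and should be checked in any cellular follow-up, using phospho-AKT, cortactin rings and PI3K co-inhibition.

This reaction, however, is assembled from purified proteins. It contains no PI3K and no membrane in which PIP3 could form. Adding a PI3K inhibitor would test nothing, and the conventional interpretation applies.

The student should count breaks per micrometre of filament per minute in independent reactions, keeping protein concentrations, solvent and incubation times matched. She should measure phosphorylated cofilin relative to total cofilin alongside, and include the routine control showing that the compound does not inhibit preactivated LIM kinase. Since inhibited PAK1 and kinase-dead PAK1 both behave like its omission, she can conclude that protection in this mixture requires PAK1 catalysis.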